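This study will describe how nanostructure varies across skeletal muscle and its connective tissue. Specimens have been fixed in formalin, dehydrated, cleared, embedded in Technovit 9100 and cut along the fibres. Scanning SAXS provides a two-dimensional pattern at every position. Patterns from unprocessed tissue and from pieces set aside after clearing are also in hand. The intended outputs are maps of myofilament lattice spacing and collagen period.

The choice of Technovit 9100 determines which maps are feasible. Collagen peaks that withstand fixation and clearing can be lost entirely in this resin. The myofibril (1,0) and (1,1) peaks remain, but at about 1.4 times native q, so standard windows would miss them. Expectations must follow the whole protocol, because mechanical robustness and the effects of ethanol alone would both suggest the wrong survivor.

Muscle starting positions will be the unprocessed values divided by 0.7, approximately 0.25 and 0.43 nm⁻¹. As this factor is not well established, we will refine them on summed equatorial sectors. Each pixel will then be fitted with two Gaussians and a background, using wide bounds. Acceptance requires a position ratio near √3 and scattering perpendicular to the fibres. Spacings, d = 2π/q, will be labelled as altered by processing.

Collagen will be mapped, using orders n = 5 and 6, only if summed meridional profiles contain peaks at q = 2πn/D for D near 64–67 nm. Otherwise we will report the period as unmeasurable and use the cleared pieces to locate the loss, drawing no conclusion about collagen content or disease.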